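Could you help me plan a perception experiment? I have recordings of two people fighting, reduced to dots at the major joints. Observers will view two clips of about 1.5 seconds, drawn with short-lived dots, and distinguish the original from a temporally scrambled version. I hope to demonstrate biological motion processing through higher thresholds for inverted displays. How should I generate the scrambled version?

Disrupt timing within every limb. Merely shifting intact limbs against each other gives similar thresholds in both orientations, probably because the foil still looks human.

Show three limbs per figure, without the head. Generate three offsets between −kS/2 and +kS/2, where S is clip duration and k is scrambling strength. Reuse them in each limb, randomly allocating one to each joint. Find the k giving 75 percent correct for each orientation, inverting both alternatives together. Expect inversion to roughly double it. Evidence beyond displays like yours is thin, so pilot any changes alongside a whole-limb control.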